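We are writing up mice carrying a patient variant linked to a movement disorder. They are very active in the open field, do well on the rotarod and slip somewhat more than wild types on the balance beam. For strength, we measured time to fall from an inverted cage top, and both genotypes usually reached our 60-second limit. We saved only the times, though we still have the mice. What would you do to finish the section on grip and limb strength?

I would retest before calling strength normal. A cage top offers many holds and requires no movement. Impaired mice can last as long as freely climbing controls by staying put, hooking their hind paws and wrapping their tails, even if they are hyperactive on the ground. A large deficit therefore remains possible, however well powered your comparison was.

1. Repeat the test on video, keeping paws and tail visible. Score latency, time moving, hooking and wrapping.
2. Compare genotypes in the first few animals. Different holding styles, or most mice reaching the limit, call for a harder task. You already meet the second condition.
3. Secure a metal rod, 3 mm in diameter and about 90 cm long, between two posts roughly 60 cm above padding. Mice must be unable to walk on it.
4. Let each mouse take hold, release it and time its fall, for three trials of up to 60 seconds. Record whether it brings its hind paws up, travels and reaches a post. Expect healthy mice to edge along upside down and impaired mice to dangle by their forelimbs. Score reaching a post as success, so that a fast escape never counts as a short hang.
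5. Analyze the trials separately, since controls may improve while mutants do not. Use Welch's test for unequal variances, or treat successes as censored if there are many.
6. Verify that most controls manage the rod after practice and that the videos support any time difference. Cross-check against your beam slips. Good rotarod scores do not exclude impairment.

Those checks matter because the compensation has been described only qualitatively, in one line. The rod also taxes coordination and trunk control, so avoid attributing failure solely to muscle force.

If you cannot retest, write that hang time did not differ, that compensation or the cutoff could have masked weakness, and that strength remains unresolved.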